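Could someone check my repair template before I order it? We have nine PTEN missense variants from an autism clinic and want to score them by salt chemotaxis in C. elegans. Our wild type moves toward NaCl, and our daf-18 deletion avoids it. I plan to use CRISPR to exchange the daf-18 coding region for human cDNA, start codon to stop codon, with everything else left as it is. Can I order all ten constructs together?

Best answer: Order only the reference for now, and change its design. With both daf-18 flanks kept, PTEN can be correctly inserted and fully transcribed while the worms still avoid salt. You might then wrongly decide that its function is not conserved.

Use the native promoter, then GFP::T2A, in-frame PTEN with a stop codon, and the unc-54 3′ UTR. Put a loxP-flanked neomycin resistance and pharyngeal GFP cassette downstream, and don't excise it. This arrangement can rescue at single copy. Take all of it, because it is unclear which part matters. Higher protein output is only a likely explanation, and support is limited to this gene.

Make a null with the same guide and arms but no PTEN, and run it beside wild type and your reference on the same day. Score each plate as (A−B)/(A+B), with A the salt-zone count and B the control-zone count. When the reference clears the null by well over the plate variation, order your nine in that backbone, plus G129E as an inactive control.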